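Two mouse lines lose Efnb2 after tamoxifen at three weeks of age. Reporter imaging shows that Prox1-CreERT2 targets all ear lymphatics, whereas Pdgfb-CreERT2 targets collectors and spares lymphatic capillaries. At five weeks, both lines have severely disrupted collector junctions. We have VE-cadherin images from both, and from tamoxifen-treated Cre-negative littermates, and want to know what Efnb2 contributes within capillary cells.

A capillary's junctions reflect both its genotype and the collector it empties into. Schematically, write button irregularity as B + L + D, meaning baseline, local gene loss and the effect of collector damage.

Littermates give B. Spared capillaries give B + D, so they cannot supply the baseline. Pan-lymphatic mutants exceed littermates by L + D, which can be positive when L is zero.

D can appear within two weeks unprovoked, although only images support this. Estimate it by subtracting littermate values from spared-capillary values. Because the effects may not add, isolate L through sparse deletion with healthy collectors.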